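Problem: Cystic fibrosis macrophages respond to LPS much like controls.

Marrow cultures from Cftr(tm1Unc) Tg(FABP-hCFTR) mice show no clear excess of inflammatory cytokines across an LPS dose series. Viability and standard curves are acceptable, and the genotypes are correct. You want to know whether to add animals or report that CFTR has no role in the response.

Likely cause: Despite its intestinal promoter, the human CFTR transgene is expressed in these macrophages. It may mask the knockout, although functional rescue has not been demonstrated. Adding animals only adds more CFTR-expressing cultures.

Remedy: Change the donors. Compare transgene-free Cftr-null mice with wild-type littermates. Where bowel obstruction prevents this, use LysM-Cre deletion with Cre-matched controls and quantify the deletion.

Verification: Test DNase-treated RNA from the mature cultures with a mouse-specific assay covering the disrupted region and an assay that detects human CFTR. Run wild-type macrophages, CFTR-positive human epithelial cells and controls lacking reverse transcriptase. If cross-species primers amplify while mouse-specific primers do not, suspect the transgene and sequence the amplicon to exclude residual mouse RNA. Follow with an antibody that detects both proteins, ideally with transgene-free null cells as the negative control.

Reporting: State that the original cultures lacked mouse Cftr but probably expressed human CFTR. Withhold any verdict on CFTR's role until the dose series has been repeated in cells shown to be deficient.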